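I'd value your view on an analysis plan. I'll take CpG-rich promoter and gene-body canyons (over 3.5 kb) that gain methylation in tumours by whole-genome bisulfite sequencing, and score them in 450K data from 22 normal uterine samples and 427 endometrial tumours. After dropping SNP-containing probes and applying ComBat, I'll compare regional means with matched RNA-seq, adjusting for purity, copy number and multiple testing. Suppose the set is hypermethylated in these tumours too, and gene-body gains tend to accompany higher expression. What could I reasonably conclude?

The 450K array reads only about 1.7% of CpGs, but its probes are concentrated in promoters, CpG islands and shores, which is where canyons lie. Is that enough to estimate a canyon's methylation? A CpG-rich region over 3.5 kb will typically carry several probes, often ten or more, and neighbouring CpGs tend to change together. The same positions are also read in tumours and normals, so sparse sampling is unlikely to create a difference across the set. Regional means should serve well.

So you could conclude that the canyon hypermethylation found by sequencing also occurs in endometrial tumours, in a separate cohort and on a different platform. You could also conclude that gene-body gains are associated with higher expression after accounting for purity and copy number. That is an association, since these data cannot say whether methylation raises transcription or follows it. I'd report the number of canyons scored, their tumour–normal methylation differences, and the expression effects separately for promoters and gene bodies.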